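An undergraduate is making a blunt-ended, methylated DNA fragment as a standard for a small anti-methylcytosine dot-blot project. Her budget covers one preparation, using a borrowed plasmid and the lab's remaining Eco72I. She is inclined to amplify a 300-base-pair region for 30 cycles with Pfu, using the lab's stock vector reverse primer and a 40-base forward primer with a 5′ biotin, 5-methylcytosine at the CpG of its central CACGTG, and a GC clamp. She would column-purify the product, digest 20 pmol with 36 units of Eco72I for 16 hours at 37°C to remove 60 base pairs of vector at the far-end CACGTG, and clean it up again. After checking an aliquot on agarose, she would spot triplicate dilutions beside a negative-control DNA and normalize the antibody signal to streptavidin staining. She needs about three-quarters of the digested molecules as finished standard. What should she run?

The product will contain two Eco72I sites, and the design needs methylation to protect the one in the forward primer. However, Pfu builds the opposite strand from ordinary dCTP, so that site will be only hemimethylated. An enzyme blocked by methylation on both strands may still cut slowly when just one is modified. How well Eco72I does so is uncertain, but sixteen hours gives a slow reaction time to consume more than the quarter she can spare.

Cutting there would release about 20 base pairs carrying both the biotin and the methylcytosine, which the second cleanup would largely discard. The remaining 220-base-pair fragment could pass for the intended 240 on ordinary agarose. Streptavidin normalization could also conceal the loss, because both signals would fall together. A shorter digest might spare the site, but risks leaving vector attached, and she has little material for finding the right compromise.

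The other concerns are smaller. Thirty cycles will not dilute the modification, since every finished forward strand starts with the modified primer. Pfu and Eco72I both leave blunt ends, and the first column should remove most unused primer. One methylcytosine per molecule may give a modest signal, particularly if it stays buried in duplex DNA, but both labels lie on the same strand and will remain together after denaturation.

She should replace the stock reverse primer with an ordinary unmodified one whose 5′ end falls at the intended far-end cut, and omit the digest. For the price of a short oligo, Pfu will then make the blunt 240-base-pair standard directly, saving a cleanup as well. She can purify it once, check it on agarose, and denature it before spotting her triplicate dilutions beside identically treated negative-control DNA.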